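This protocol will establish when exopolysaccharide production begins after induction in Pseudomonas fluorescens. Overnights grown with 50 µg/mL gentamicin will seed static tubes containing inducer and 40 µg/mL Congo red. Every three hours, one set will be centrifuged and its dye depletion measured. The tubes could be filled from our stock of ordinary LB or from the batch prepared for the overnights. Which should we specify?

The draft turns a disappearance directly into an amount of product. Any competing loss will swell that amount, proportionally most when there is little product. Body scans of germ-free mice suffer in this way, because gut contents are scored as fat in animals with little fat to begin with.

Here the scarce material is early polysaccharide, and the competing loss comes from gentamicin, which can precipitate Congo red. Production could seem to start before it really does. A matching blank is unreliable, because growing cells may change how much dye falls out. Specify ordinary LB, as follows.

1. Keep gentamicin in the overnights, then pellet and resuspend without it.
2. Inoculate at OD600 0.05, leaving gentamicin out of every dye-containing culture and control.
3. Include cell-free dye medium and dye-free cultures for each time point.
4. Break up pellicles, spin at 14,000 × g for five minutes, and read at 490 nm.
5. Plate the last cultures with and without gentamicin to measure plasmid retention.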